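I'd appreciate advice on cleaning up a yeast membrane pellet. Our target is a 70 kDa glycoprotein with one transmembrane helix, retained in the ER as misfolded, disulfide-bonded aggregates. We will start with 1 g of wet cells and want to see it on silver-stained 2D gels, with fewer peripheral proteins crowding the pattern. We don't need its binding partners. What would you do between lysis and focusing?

Your contaminants lie on the membrane, whereas your target is set into it, so consider how deeply a wash will reach. One that dissolves the bilayer also uncovers the water-avoiding parts of embedded proteins. Existing aggregates can then build into more stubborn ones, probably by joining at those parts.

The familiar choice, 1% Triton X-100, carries exactly this risk. Your glycoprotein could stop dissolving in focusing buffer and leave with the last pellet, so that its spot would fade along with the background and suggest poor expression.

Clean the membranes with salt, and use no detergent in lysis or washing. Preclear at only 800 × g for 5 minutes, then collect them at 16,000 × g for 45 minutes at 4°C. Wash in 1 mL of lysis buffer containing 1 M NaCl, which may also remove large chaperones that you can spare. Rinse again without salt so that the sample will focus. Take the pellet straight into 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, a mixture in which CHAPS is acceptable. Mix for an hour at room temperature, repeat the spin at 20°C, and add ampholytes to 0.5% to the supernatant.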